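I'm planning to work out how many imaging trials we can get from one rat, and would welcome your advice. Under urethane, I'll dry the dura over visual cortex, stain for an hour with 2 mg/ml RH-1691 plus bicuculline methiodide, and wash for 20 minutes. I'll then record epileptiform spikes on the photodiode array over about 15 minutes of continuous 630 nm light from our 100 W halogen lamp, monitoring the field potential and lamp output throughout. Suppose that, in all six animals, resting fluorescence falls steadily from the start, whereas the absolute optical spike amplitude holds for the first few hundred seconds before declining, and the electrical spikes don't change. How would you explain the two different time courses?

I picture a dye molecule after the wash. If it is lodged in dura or other superficial tissue, it fluoresces but reports no spikes. When the lamp comes on, it takes the strongest light and bleaches early, lowering resting fluorescence at little cost to the signal. A molecule in a deeper neuronal membrane starts out partly shaded. As the dye above fades, it receives more light, which can offset early losses among its neighbours until bleaching overtakes that gain.

Could it simply wash away? Loose dye has had 20 minutes to leave, and membrane-bound dye leaves slowly, probably over hours. Clearance would have to become much faster to dominate these 15 minutes, so I expect a minor contribution. Could the neuron be failing? Unchanged electrical spikes argue against that.

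I would therefore read this as bleaching of different dye pools: superficial, unresponsive dye fades first, and the voltage-reporting pool declines later, although the curves alone cannot prove the shading contribution. The fractional signal, ΔF/F, will initially rise merely because F falls. I would budget trials from the absolute amplitude plateau, shuttering between them. For illustration, 300 seconds allows roughly 60 five-second exposures at this intensity.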